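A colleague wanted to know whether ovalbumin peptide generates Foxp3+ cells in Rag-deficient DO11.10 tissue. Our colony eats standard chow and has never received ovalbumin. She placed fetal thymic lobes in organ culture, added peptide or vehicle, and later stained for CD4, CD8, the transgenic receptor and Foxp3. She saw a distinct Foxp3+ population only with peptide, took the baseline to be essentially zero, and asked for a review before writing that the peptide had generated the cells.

In ovalbumin-naive mice of this strain, the Treg baseline depends on the tissue. It is essentially zero in the thymus, which lacks a selecting agonist, and very low in the spleen, but the Foxp3+ share of intestinal CD4+ cells can exceed that of wild-type mice. The gut population probably arises through cross-reactive food or microbial antigens. It shrinks on purified diet and can pass for thymic Tregs by Helios, Neuropilin-1 and DNA demethylation. Not every laboratory finds it, so intestinal work calls for checking untreated mice in each tissue and on each diet.

Her cells developed in isolated fetal thymic lobes. They never passed through an intestine, and no gut Tregs could migrate into the dish. Rag deficiency also excludes selection through endogenous receptor chains. Her vehicle cultures are therefore the appropriate baseline, and she can finish in the ordinary way.

1. Confirm from the breeding records that the embryos were Rag-deficient and carried the transgene.
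2. Check that peptide and vehicle lobes were matched for embryonic age, medium and time in culture.
3. Gate live, single, CD4 single-positive cells bearing the transgenic receptor, and apply the same Foxp3 boundary to both groups.
4. Calculate Foxp3+ cells per lobe by multiplying the total live count by the fraction of live cells in the final gate. This matters most here, because agonist peptide can delete other thymocytes and raise the Treg percentage without adding Tregs.
5. Compare counts and percentages between treatments, using embryos or independent pools as replicates.

If the counts rise along with the percentages, she should write the conclusion as she proposed. Rearing the colony on purified diet or depleting Tregs beforehand would add nothing to this experiment.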